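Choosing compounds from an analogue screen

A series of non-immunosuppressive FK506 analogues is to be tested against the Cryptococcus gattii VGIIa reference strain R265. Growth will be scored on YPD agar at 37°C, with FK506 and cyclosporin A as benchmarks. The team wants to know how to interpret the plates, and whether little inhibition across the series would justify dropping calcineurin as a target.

On agar at 37°C, R265 loses more growth from calcineurin deletion than from FK506, with a less certain margin over cyclosporin A. Weak benchmarks therefore understate the target's importance. Spot two independent catalytic-subunit deletion mutants beside the treated and untreated parent at 24°C and 37°C. Compare mutants and parent in shaken YPD too, since the mutants' advantage on agar over those of sensitive C. gattii strains disappears there. Report both assays. If the mutants are impaired where the analogues do little, keep the target and look for better compounds.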